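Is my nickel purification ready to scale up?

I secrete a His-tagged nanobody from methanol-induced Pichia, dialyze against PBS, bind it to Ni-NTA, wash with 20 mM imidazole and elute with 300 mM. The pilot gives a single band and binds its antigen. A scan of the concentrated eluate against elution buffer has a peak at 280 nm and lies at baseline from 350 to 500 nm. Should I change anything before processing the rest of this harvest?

Best answer: The standard routine is to wash with imidazole and judge by the gel, and its weakness is that a gel overlooks nonprotein contaminants. With methanol-induced Pichia, a yellow pigment can stay attached to the secreted protein through both imidazole and high salt. It shows up as broad absorbance around 400 nm. The remedy then is 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) over the bound protein, followed by 30 of detergent-free buffer.

Your scan already settles this, though. The eluate has never seen detergent, and even when concentrated it has no absorbance where the pigment would appear. Adding LDAO would cost you time and leave you wondering about detergent carryover, with nothing gained.

Go ahead with what you have. Dialyze the remaining medium, increase the resin in proportion to the load, wash with 20 column volumes of your 20 mM imidazole buffer, and elute at 300 mm's usual step in your protocol, using the same elution buffer as before. Exchange the pooled fractions into storage buffer, and repeat your gel, scan and binding assay on the final stock.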